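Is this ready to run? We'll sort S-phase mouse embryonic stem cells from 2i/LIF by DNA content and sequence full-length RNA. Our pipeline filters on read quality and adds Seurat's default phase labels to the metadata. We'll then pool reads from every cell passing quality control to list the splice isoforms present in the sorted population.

Your pipeline applies markers from one system to another, where unrecognized cells can end up in a catch-all class. Here that class is G1, and it may well take most of your cells, probably because human tumor markers suit them poorly. Anyone staging these cells within S would need markers derived against their replicated genome fraction.

A wrong label does harm only when something uses it, though. Your sorter defines the population, read quality decides which cells stay, and all of those enter one pool. You could shuffle the phase column and get exactly the same isoforms. Go ahead and pool the cells as planned.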